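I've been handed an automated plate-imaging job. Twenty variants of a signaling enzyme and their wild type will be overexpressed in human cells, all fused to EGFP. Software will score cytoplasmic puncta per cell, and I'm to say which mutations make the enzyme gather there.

Twenty variants still test only one label. An overproduced mutant's location can change with its tag even when the wild type's doesn't. That's known qualitatively from one ciliate kinase, so I must check our enzyme. I'll retag the hits and wild type with an unrelated monomeric protein, changing nothing else, confirm wild-type activity, and image both sets at similar expression. Disagreement won't tell me which tag is faithful, so I'd then try staining the untagged variant, with antigen-free controls. I'll credit mutations only with features seen under both tags.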